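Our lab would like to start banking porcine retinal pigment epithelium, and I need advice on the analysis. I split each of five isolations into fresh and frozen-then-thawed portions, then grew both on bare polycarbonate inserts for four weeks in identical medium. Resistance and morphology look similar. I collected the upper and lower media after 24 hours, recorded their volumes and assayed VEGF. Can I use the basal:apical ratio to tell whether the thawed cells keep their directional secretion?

These numbers reflect VEGF building up on either side of the monolayer, normally more on the basal side. The ratio can understate polarity when cells on coatings are sampled after only a few hours, which is why coatings are ranked by BEST1 localization. You used bare membranes throughout and collected for a whole day, so go ahead with the ratio.

Convert each concentration to an amount using its recorded volume, and divide basal by apical. Pair thawed with fresh cultures by isolation. Similar ratios above one support preserved directional secretion.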